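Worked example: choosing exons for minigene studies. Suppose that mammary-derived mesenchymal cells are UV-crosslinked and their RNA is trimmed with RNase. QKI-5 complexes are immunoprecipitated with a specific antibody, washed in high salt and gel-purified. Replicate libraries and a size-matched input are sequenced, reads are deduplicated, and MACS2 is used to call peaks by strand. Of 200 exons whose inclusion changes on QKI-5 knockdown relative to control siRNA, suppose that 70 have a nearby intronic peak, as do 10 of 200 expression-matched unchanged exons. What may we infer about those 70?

I'll start with the sizes. Peaks accompany 35% of the responsive exons and 5% of the unchanged ones, a sevenfold enrichment. At the comparison rate, I would expect about 10 of the 200 responsive exons to have a peak anyway, leaving an excess of about 60.

Could the peaks mostly be sticky RNA or calling noise? UV crosslinks only a small fraction of bound RNA, roughly a few percent or less, so abundant contaminants could compete with real signal. But the covalent complexes survive high salt while most passengers wash away, and gel purification removes more. The size-matched input accounts for background migrating at the same position, and deduplication stops a few amplified molecules from posing as a peak. Whatever noise remains should affect expression-matched exons similarly. To explain the result, it would have to be seven times as frequent near responsive exons, and I see no reason for a bias that large.

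I also wonder whether the short life of introns limits detection. Many last only minutes, against hours for mature messages, so coverage will be thin at some real sites. That mainly loses peaks, which means that the other 130 exons aren't necessarily indirect targets. MACS2 likewise gives regions of roughly tens to hundreds of nucleotides, much wider than a QKI motif, but that is adequate for choosing an intronic fragment to clone.

I would infer that the 70 are strong candidates for direct regulation by QKI-5, since they combine nearby binding with a response to depletion. Roughly one in seven could be a coincidental overlap, so function is not proven for any individual exon. I would prioritise those with reproducible peaks, large splicing changes and an ACUAAY motif, then compare wild-type and motif-mutant minigenes with and without QKI-5 knockdown.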